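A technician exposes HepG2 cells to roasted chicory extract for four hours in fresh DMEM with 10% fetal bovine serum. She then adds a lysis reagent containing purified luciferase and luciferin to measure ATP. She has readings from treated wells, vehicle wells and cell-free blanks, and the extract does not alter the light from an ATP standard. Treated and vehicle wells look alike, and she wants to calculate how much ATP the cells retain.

A hasty verdict that the medium masked a response would discard a valid plate. Such masking arises when light depends on aryl hydrocarbon receptor activation, which DMEM itself causes, making saline or adult human serum preferable for brief exposures. Here the luciferase comes from the reagent, so light follows L = b + k × ATP, where b is the blank. Subtracting b and dividing by vehicle cancels k, giving retained ATP = (treated − blank)/(vehicle − blank). The ordinary calculation stands, and similar readings mean little change in ATP.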